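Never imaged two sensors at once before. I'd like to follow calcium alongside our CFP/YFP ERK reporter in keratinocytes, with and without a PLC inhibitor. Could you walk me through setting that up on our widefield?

Use a red calcium indicator and image it sequentially with the ERK reporter, which I'm assuming is a FRET sensor such as EKAREV. I'd start with Calbryte 590 AM. For recordings beyond a couple of hours, express jRCaMP1b instead, which avoids the blue-light artefacts of R-GECO sensors.

- Check your filters first. You need roughly 435 nm excitation with 475 and 535 nm emission for CFP and FRET, and 560 to 580 nm excitation with an mCherry-type emission filter for calcium.
- Plate on glass and remove EGF and pituitary extract for 4 to 6 hours to lower basal ERK activity. Keep medium calcium constant, since raising it triggers differentiation.
- Load 3 to 5 µM dye with 0.02% Pluronic for 45 minutes at 37°C, wash, and rest for 20 minutes in phenol-red-free medium.
- Image at 20x and 37°C with 2×2 binning, dim light and autofocus if available. Capture calcium every 2 seconds and the CFP/FRET pair every 30 to 60 seconds.
- Pretreat with inhibitor or matched DMSO for 15 to 20 minutes, recording the last 10 as baseline. Add your stimulus and follow for 45 minutes.

The usual PLC inhibitor is U73122, at 1 to 5 µM. It can disturb calcium stores itself, so include its inactive analogue U73343 and use the lowest dose that blocks the calcium response to 100 µM ATP. If your pathway runs through Gq, 1 µM YM-254890 is a cleaner cross-check.

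Both red indicators have modest calcium affinity, so they may miss small spikes that survive the inhibitor. Before calling a flat trace a complete block, especially if ERK still responds, image high-affinity YC-Nano50 alongside the red indicator, with and without inhibitor. It also uses CFP/YFP, so use sister dishes lacking the ERK reporter. Check that it isn't saturated at rest, image it every 2 seconds and look for rises beyond those from buffer alone.

Spend your first session on reporter-only and dye-only dishes, imaging both in every channel. Use 50 ng/mL EGF as the ERK positive control and ATP for calcium, and check that neither signal appears in the other's channels. A MEK inhibitor should reverse the FRET response.

For analysis, subtract background from each channel, then calculate FRET/CFP and calcium ΔF/F0 per cell. If the ratio drifts in unstimulated cells, reduce the blue light first, because CFP and YFP bleach at different rates.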